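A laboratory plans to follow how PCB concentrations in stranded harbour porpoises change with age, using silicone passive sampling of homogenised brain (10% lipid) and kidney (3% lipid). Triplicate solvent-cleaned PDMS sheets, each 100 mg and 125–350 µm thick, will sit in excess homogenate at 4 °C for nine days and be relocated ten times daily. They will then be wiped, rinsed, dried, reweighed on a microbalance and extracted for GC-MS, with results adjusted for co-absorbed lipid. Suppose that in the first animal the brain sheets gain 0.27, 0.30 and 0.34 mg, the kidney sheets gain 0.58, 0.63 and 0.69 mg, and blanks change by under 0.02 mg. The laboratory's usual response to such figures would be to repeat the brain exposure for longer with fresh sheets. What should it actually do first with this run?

It is tempting to say that brain has three times the lipid but gave half the gain, so its sheets cannot have equilibrated. But the balance records anything that stays in or on the silicone, and it tells us nothing directly about PCBs.

Could the gains be weighing error or retained water? Blanks below 0.02 mg exclude drift, and PDMS holds little water after drying. Could they be a film of tissue? At equal mass, sheets spanning 125 to 350 µm differ 2.8-fold in area, yet the gains within each tissue differ by only about a quarter at most. If our triplicates span that range, this argues against surface residue, and also against uptake still in its early, area-limited stage.

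So we are probably weighing absorbed lipid, and here its composition matters. Silicone takes up mobile neutral lipids such as triglycerides far more readily than lipids held in membranes. Brain lipid is mostly phospholipid, sphingolipid and cholesterol, whereas kidney may contain some storage fat. With excess homogenate, the final gain depends on the chemical activity of those absorbable lipids, so total lipid percentage need not predict it. Gains of about 0.3% and 0.6% could both be final values, and a longer exposure might simply reproduce them while the tissue degrades.

We still cannot infer PCB equilibrium from lipid uptake, since heavy congeners can be slow at 4 °C. Frequent relocation helps, and the sheets we already have can test it, because thin ones equilibrate sooner than thick ones.

We should therefore extract these sheets individually and run the GC-MS as planned, correcting each for its own gain and comparing congener concentrations across thicknesses. Agreement would support equilibrium, and only lower concentrations in the thicker sheets would justify a longer exposure. I am confident that the weights alone do not warrant a repeat, and moderately confident that lipid composition explains them.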